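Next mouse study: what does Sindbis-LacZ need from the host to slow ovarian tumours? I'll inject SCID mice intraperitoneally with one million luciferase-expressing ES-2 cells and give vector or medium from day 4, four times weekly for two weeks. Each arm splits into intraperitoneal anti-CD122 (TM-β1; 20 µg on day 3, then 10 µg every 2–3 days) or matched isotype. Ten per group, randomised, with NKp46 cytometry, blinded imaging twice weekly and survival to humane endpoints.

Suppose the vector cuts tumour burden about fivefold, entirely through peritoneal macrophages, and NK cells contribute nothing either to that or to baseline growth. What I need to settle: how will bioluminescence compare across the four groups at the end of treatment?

Both medium groups should give similarly high bioluminescence, and both vector groups should be about fivefold lower. Setting medium plus isotype at 1, I expect roughly 1 for medium plus anti-CD122, 0.2 for vector plus isotype and 0.2 for vector plus anti-CD122, with ordinary scatter between mice.

Anti-CD122 will deplete NK cells, but they contribute nothing here, so their loss changes neither baseline growth nor the response. Could the antibody also disable the macrophages, given that it goes into the same cavity? They would have to carry enough CD122 to be cleared, or depend on its signalling. CD122 is the IL-2/IL-15 receptor beta chain, which is abundant on NK cells and low or absent on most peritoneal macrophages, whose survival depends mainly on CSF-1. Doses of 10–20 µg are unlikely to impair them appreciably, and the isotype groups share any nonspecific Fc effects.

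Cytometry should therefore show a marked fall in NKp46-positive cells in both anti-CD122 groups, while the vector keeps its full effect.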